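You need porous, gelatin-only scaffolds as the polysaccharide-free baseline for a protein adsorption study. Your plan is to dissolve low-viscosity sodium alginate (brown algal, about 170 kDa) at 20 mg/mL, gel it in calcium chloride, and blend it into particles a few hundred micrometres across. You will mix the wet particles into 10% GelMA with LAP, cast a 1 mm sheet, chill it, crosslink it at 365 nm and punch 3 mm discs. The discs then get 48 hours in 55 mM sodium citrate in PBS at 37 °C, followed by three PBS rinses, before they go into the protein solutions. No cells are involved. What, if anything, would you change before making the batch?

The scaffold has to be free of polysaccharide, yet its pores are made with alginate, so everything depends on removal. Citrate at 55 mM should readily take up the calcium, and two days is ample for a small ion to cross a 1 mm disc. The particles will liquefy. Curing should also be fine, since the sheet is thin and LAP absorbs at 365 nm.

Liquefying the alginate does not remove it, though. A 170 kDa chain is a stiff, expanded coil tens of nanometres across, whereas chilled and crosslinked 10% GelMA probably has a mesh nearer ten nanometres. Particles opened by the punch or touching a surface can drain. Those enclosed by GelMA become pockets of polymer solution, and their chains must thread slowly through the walls, although results differ between labs on how much alginate stays trapped. Nothing in the plan guarantees connected pores, and three rinses would do little for sealed ones.

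The amount could matter. If particles make up a third of the volume, the discs start with about one part alginate to ten parts gelatin. Even partial retention would leave a polyanion that binds positively charged proteins and alters their partitioning. The discs could look perfectly porous under a microscope while giving a biased baseline.

Longer washing has no assured endpoint, and alginate lyase would introduce another protein into an adsorption study. A porogen made from gelatin avoids the difficulty, because anything left behind belongs to the intended material. It needs some temperature control, since the particles must stay solid while the GelMA is still fluid.

I would replace the alginate with particles blended from chilled, unmodified 10% gelatin of the same type, fold them quickly into GelMA cooled to just above its setting point, then chill, crosslink and leach in PBS at 37 °C. I would check one pilot disc for surviving pores and run a disc-only blank, since escaping gelatin could register in the protein assay. I am fairly confident the original method would leave meaningful alginate, although I cannot say how much.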